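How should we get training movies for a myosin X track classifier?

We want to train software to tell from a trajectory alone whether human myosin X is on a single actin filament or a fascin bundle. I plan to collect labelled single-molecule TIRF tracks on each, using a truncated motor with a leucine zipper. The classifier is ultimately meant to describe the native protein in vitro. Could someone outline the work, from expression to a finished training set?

Change the construct before anything else, and collect your tracks with full-length myosin X.

The usual argument for a zipper is that the native motor autoinhibits and its coiled-coil has a Kd of around 0.6 µM, implying only about 2% dimer at imaging concentration. Nevertheless, freshly diluted full-length human protein is processive on both tracks, with no cargo or activating lipid supplied. This matters for you because even a good forced dimer reproduces native speed and run length less faithfully on single filaments than on bundles. Your software could learn the wrong boundary between the classes.

Here is the workflow.

1. Put monomeric mWasabi on the N-terminus of the full-length heavy chain, and co-express it with calmodulin in the baculovirus system.
2. Purify it and keep the stock at approximately 10 µM.
3. Immobilize single filaments and fascin bundles in separate chambers, so that the labels are easy to assign.
4. Prepare motility buffer at pH 7.0 with 50 mM KCl, 0.5 µM calmodulin and 1 mM ATP.
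5. Dilute the motor to 7 nM, roughly 1,400-fold, just before filling each chamber. This stock strength and timing work, though neither has been shown to be essential.
6. Film unbleached fields by TIRF at 30 °C, fast enough to get many positions from a run lasting a few seconds.
7. Extract speed, distance and duration. Expect mean distances near 2 µm on bundles and slightly below 1 µm on filaments, with bundle speeds about twice as high.
8. Label each trajectory by its track type, and hold out whole chambers for testing the classifier.

Keep the zipper in reserve for a preparation that drives actin gliding but produces no runs. In that event, use residues 1–938, a flexible 19-residue linker and then the leucine zipper. For now, order the full-length construct and train on its trajectories.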